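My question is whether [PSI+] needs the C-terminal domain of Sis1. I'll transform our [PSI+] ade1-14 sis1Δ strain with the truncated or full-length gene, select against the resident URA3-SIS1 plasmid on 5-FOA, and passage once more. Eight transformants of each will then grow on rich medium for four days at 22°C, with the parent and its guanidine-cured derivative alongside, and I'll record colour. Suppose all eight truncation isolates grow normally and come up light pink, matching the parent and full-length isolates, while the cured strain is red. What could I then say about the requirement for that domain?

The colour lies several steps downstream of the prion. Aggregates capture Sup35, the shortage of soluble Sup35 allows readthrough of ade1-14, and the resulting Ade1 consumes the intermediate that would otherwise become red pigment. If seeds stopped being transmitted, newly made Sup35 would remain soluble and the colonies would turn red or sector.

Could the truncation give pale colonies without aggregates? It would have to cause readthrough itself, or reduce pigment formation, by just enough to mimic the parental pink in all eight isolates. Poor growth or respiratory loss can reduce pigment, but these isolates grow normally. The red cured control shows that four days at 22°C allows colour to develop. That control carries full-length Sis1, so a direct effect of the truncation is not strictly excluded, but it is an unlikely explanation for such a close match.

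Could the colour instead reflect material left over from before the shuffle? Growth on 5-FOA, another passage and the final colony amount to roughly forty or more generations. That would dilute the original Sis1, Ade1 and any non-replicating seeds to nothing. The full-length gene could survive through recombination or a ura3 mutation, but both are rare compared with ordinary plasmid loss. With normal growth in eight separate transformants, there is no sign that rare escapers were selected.

The supported conclusion is that the deleted C-terminal region is not required to maintain this [PSI+] variant, in this strain background and under these growth conditions. The remaining part of Sis1 is sufficient, with no visible change in prion strength. This does not establish the same for other variants or for de novo prion formation. Guanidine curing of a few truncation isolates to red would be a simple confirmation, but the result can reasonably be read as maintenance as it stands.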